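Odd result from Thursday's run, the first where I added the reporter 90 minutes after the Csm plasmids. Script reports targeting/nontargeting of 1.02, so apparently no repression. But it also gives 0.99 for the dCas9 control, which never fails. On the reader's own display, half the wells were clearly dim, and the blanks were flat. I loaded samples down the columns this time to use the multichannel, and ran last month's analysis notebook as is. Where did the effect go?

The effect almost certainly got averaged away by the notebook's plate map. You loaded down columns, and last month's code probably assigns samples across rows, so each group now mixes bright and dim wells. That would pull both ratios to 1, including dCas9, even though the reader showed clear differences.

Plot the raw endpoint values as an 8 by 12 heatmap and compare it with what you pipetted. If the dim wells are where the targeting Csm and dCas9 samples went, correct the map and rerun the analysis, checking the blank positions too. Assign wells from your loading notes, never from their brightness, and work out one ratio by hand to confirm. You shouldn't need to repeat the experiment.

If the map turns out to be right, check that the export is being read in the correct well order, then look at the time window. With the reporter added 90 minutes late, a fixed early window could be comparing background with background. Measure time from reporter addition, and use the same elapsed time when comparing with earlier runs. Only if the corrected analysis restores dCas9 but not Csm, compare the delay with adding all plasmids together, since a head start can erase repression by some Csm complexes.

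For future runs, save a layout file with each export and have the notebook join on well ID. A warning whenever dCas9 fails to repress will catch this kind of slip straight away.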